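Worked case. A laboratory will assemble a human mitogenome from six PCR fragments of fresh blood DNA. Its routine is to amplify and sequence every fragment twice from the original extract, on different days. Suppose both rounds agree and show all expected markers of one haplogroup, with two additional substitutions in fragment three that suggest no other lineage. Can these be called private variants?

Polymerase error is the natural worry, but it would hardly strike the same two sites in independent reactions.

Oddities confined to one separately prepared piece can also signal mixed origins. That escapes detection when only the odd piece is repeated: it may be the sole authentic fragment, reproducing happily while the rest belongs to another person.

Here, however, no fragment goes unrepeated. The second round traces both fragment three and the other five back to the extract, and all fit one lineage. Those are the conditions under which unexpected variants can be accepted.

The laboratory should record both substitutions as private variants, assign the haplogroup and release the genome without further amplification.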